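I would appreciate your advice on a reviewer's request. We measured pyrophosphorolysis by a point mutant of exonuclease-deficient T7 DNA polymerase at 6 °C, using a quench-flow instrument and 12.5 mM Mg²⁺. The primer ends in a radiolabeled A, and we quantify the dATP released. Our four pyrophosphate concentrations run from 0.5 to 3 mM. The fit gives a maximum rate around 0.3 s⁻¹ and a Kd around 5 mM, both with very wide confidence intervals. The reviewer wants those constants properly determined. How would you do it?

You need to reach about 10 mM pyrophosphate (PPi), twice your estimated Kd, because your present points mainly define the ratio of the two constants. Premixing would fail, since Mg-PPi is soluble only to roughly 5 mM. Fortunately, a new mixture remains supersaturated for about 30 seconds.

1. Keep PPi and Mg²⁺ apart until the reaction starts. This matters most. Load PPi with the enzyme–DNA in magnesium-free buffer and deliver Mg²⁺ from the opposite side. Establish that your mutant does not bind PPi without metal.
2. Supply unlabeled dATP with the magnesium, at 20 µM final, so released label stays out of the DNA and the primer is not shortened again.
3. Repeat your concentrations and add 5, 7.5 and 10 mM. From k = kmax[PPi]/(Kd,app + [PPi]), expect about 0.2 s⁻¹ at the top, or a half-life of 3.5 seconds. Sampling from 0.5 to 18 seconds should capture over 90% of each new reaction.
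4. Measure the onset of cloudiness in your buffer at 6 °C. The 30-second figure is approximate and comes from one set of conditions. If solid appears before several half-lives pass, that concentration is unusable.
5. Extract single-exponential rates and fit the hyperbola to them as measured. An equilibrium calculation may predict a collapse as PPi ties up magnesium, but do not scale by that occupancy. In the parent enzyme, reverse chemistry is far faster than nucleotide release, which probably explains why rates can keep rising.
6. Look for departures. Curves that stall late point to precipitation. Lower early rates at high PPi call for a repeat with additional Mg²⁺, particularly as your mutation could have made chemistry rate-limiting.

Tell the reviewer that these constants are apparent and that free Mg²⁺ was not controlled. Only the small pretranslocated fraction binds PPi productively, so the intrinsic Kd may be severalfold lower. Obtaining it requires a global fit of forward and reverse experiments that includes translocation.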